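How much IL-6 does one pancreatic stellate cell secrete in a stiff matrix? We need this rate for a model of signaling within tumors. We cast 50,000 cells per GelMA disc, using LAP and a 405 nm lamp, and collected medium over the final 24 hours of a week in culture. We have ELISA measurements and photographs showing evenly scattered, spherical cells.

Dividing secreted amount A by seeded number N and collection time t assumes that every cell survived. Yet illuminated LAP can kill stellate cells, leaving them round. With L living cells secreting at rate q, A = qLt, so A/(Nt) equals q multiplied by L/N. Count live cells and use q = A/(Lt).

Preserve L by countering the likely cause, radicals. Gelation needs those radicals, so protect only the cells: give 5 mM N-acetylcysteine for two hours at 37 °C, wash three times, then harvest and embed. Expect partial rescue and networks within a week.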